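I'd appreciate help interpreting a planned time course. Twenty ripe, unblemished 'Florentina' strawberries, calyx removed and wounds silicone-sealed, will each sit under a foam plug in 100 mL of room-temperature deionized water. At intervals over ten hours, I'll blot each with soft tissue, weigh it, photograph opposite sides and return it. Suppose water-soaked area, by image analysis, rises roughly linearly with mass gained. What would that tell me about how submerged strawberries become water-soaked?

Let's put mass gained on one axis and soaked area on the other, and ask what separates a late point from an early one. The fruit holds more water, but it has also been wet for longer and blotted more often. Using each berry as its own baseline cancels neither difference.

Time matters most. If prolonged wetness opens cuticular microcracks while water enters steadily, we could get a straight line without total uptake controlling the damage. Damaged skin also admits water more readily, so cause can run both ways. We can check whether berries that have gained more at a given time are also more soaked, although leakier skin could explain that too.

Could our measurements create the trend? The balance reports water gained minus material leaked, but juice is only roughly a tenth solutes, so their loss should be a modest correction until tissue starts collapsing. Gentle blotting could add some damage, but is unlikely to dominate hours of immersion. A few berries handled only at the start and end would size that contribution.

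We would conclude that soaking advances in step with net water uptake, with each extra gram accompanied by a roughly constant increase in affected area. The likeliest picture is osmotic entry through weak spots in the skin, followed by cell leakage that spreads into neighbouring tissue. The line supports that progressive picture without demonstrating cracking or cell bursting. To separate uptake from wetness itself, we could immerse berries equally long in an isotonic, poorly penetrating solution.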